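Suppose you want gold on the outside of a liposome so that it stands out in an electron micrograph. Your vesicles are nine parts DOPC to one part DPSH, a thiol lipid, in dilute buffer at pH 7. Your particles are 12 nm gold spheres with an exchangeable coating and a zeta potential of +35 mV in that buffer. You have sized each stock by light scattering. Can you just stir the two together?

Gold must touch a thiol to bond with it, and surface charge governs that approach. DPSH's phosphate makes a membrane negative, so in low salt it repels citrate gold, and you would first have to make the vesicles positive. But look at our particles. At +35 mV, they are attracted to this membrane. So yes, stir them together with the lipids as they are, choosing a ratio that avoids clumping. Then check for a single, moderately enlarged population with no separate gold peak.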